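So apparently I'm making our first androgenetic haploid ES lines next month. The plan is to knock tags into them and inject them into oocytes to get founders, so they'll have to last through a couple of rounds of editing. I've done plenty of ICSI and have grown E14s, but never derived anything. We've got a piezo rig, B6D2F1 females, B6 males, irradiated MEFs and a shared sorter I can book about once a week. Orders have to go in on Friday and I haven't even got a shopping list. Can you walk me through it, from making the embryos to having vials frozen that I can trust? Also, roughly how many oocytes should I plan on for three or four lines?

Plan on roughly 800 to 1,000 oocytes over five or six sessions, using six to eight females each. Y-bearing embryos fail, about 10 to 20% of reconstructions reach blastocyst, and only a minority yield haploid lines. To keep their paternal imprints through editing, derive them in serum with a2i (2i with a Src inhibitor replacing the MEK inhibitor), then withdraw serum early.

Order PMSG, hCG, hyaluronidase, M2, KSOM, PVP, oil, cytochalasin B, pipettes, acid Tyrode's, gelatin, Accutase, Hoechst 33342, DMSO, and bisulfite and mycoplasma kits. For media, get DMEM, ES-qualified FBS, glutamine, nonessential amino acids, nucleosides, mercaptoethanol, DMEM/F12, Neurobasal, N2, B27, GlutaMAX, penicillin/streptomycin, LIF, CGP77675 and CHIR99021.

Collect oocytes 14 hours after hCG and remove spindles in 5 µg/ml cytochalasin B, practising this first. Wash, rest for 30 to 60 minutes, inject one sperm head, and culture those with one pronucleus in KSOM. Removing the female pronucleus after ICSI also works, but risks picking the wrong one.

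Use MEFs, 1,000 U/ml LIF, 1.5 µM CGP77675, 3 µM CHIR99021 and penicillin/streptomycin throughout. At day 3.5 to 4.5, remove zonas and plate morulae and blastocysts singly in DMEM with 15% FBS and the usual glutamine, amino acids, nucleosides and mercaptoethanol. Dissociate outgrowths after five to seven days. After one or two passages, switch permanently to 1:1 DMEM/F12 and Neurobasal with N2, B27 and 2 mM GlutaMAX. Outgrowths started in this medium fail to passage, while lines left in serum gradually lose imprints, as they do in full-dose 2i.

Sort by about passage four, after 30 minutes in 10 µg/ml Hoechst at 37°C, taking the 1n peak against a diploid control. Confirm now that your sorter has a UV or suitable violet laser. Re-sort every two or three weeks, and freeze backups before the first sort.

Bank ten early vials per line in 10% DMSO. Trust them once a test thaw shows a good 1n peak, 20 chromosomes, clean low-pass copy number, no mycoplasma, and high H19 DMR and IG-DMR methylation in feeder-free DNA, ideally followed by pups. Deliver by caesarean, since natural births hide growth-retarded pups.

Retention can vary by line and clone, so retest both DMRs after each editing round and choose clones high at both. Delete the DMRs only if methylation won't hold, as you would need to breed the deletions out. All founders will be female.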